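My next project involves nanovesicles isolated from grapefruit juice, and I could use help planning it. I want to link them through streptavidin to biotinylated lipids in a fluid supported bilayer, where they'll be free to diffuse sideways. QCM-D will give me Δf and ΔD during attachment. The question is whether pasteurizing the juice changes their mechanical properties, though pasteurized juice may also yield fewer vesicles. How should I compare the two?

Build the comparison around a fixed frequency shift. In tethered exosomes and DNA-tethered liposomes, ΔD/|Δf| is about 40% greater for every tenfold step down in |Δf|, which makes a straight-line intercept at zero vary with the fitted interval. Whether plant vesicles on mobile anchors behave that way is unsettled, but the precaution is nearly free, and without it a lower yield might look like an effect of heating.

1. Prepare the bilayers and linkers identically, and keep to one buffer, overtone and frequency normalization.
2. Measure the vesicle sizes and use matching fractions, so that size doesn't masquerade as softness.
3. After the bilayer and streptavidin are in place and rinsed, zero both signals just before adding vesicles. Offsets from those layers would otherwise corrupt the ratio.
4. Find a |Δf| well above noise that all the runs pass through, and interpolate ΔD at that value.

Report a change from pasteurization if those interpolated values differ by more than the variation among independent preparations. If only the endpoint ratios differ, report that you detected no mechanical change.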